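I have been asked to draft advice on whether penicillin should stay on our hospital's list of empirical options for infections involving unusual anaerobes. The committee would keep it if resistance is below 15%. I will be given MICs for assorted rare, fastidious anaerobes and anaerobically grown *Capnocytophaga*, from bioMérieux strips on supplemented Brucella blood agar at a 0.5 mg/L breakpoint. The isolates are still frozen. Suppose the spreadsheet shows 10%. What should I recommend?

My recommendation is only as good as that 10%, which is probably too low. In mixed collections like this, strips miss about half the penicillin resistance found by agar dilution, enough to carry us over the committee's limit. I cannot simply double it, since the gap depends on the genera present. I need the strip-susceptible isolates thawed and retested by agar dilution at the same breakpoint, because that is where missed resistance sits. I will hold the recommendation and compare the retested rate with 15%.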